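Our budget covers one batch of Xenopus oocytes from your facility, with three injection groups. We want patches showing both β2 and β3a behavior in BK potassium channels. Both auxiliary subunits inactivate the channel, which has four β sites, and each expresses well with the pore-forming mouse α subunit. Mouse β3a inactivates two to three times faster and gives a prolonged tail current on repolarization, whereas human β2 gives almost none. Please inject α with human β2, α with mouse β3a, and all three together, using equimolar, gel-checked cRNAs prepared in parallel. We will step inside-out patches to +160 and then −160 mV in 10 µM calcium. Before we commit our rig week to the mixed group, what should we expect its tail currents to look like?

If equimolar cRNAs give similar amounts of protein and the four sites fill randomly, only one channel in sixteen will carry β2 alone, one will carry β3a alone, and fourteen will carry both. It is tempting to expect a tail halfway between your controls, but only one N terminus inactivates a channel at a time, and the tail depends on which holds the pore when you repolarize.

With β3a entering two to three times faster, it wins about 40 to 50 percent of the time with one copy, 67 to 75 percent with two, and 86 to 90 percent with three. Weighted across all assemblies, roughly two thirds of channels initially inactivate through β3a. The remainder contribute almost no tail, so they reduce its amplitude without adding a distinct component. All of that arithmetic, however, rests on equal cRNA buying equal shares of the sites. Your evidence is that each subunit works alone, which leaves open how they fare together. With only one mixed group, a large bias either way could waste the week.

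No calculation from these facts reveals that bias. Limited experimental evidence on this pair indicates that equimolar human β2 and mouse β3a generally give almost purely β2-like currents in oocytes, despite β3a's faster inactivation. The mixture behaves as though β2 had an advantage of about fourfold or more, for reasons that remain unclear, so the two-thirds estimate does not apply.

Your proposed group will therefore probably show almost no prolonged tail. Change it before injection to eight parts β3a per part β2, holding β2 equimolar with α and leaving the single-subunit groups alone. Patch a few oocytes from each group first, looking for mixed-group tails that fall between the controls. I trust the direction of this adjustment more than any prediction of the resulting amplitude.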